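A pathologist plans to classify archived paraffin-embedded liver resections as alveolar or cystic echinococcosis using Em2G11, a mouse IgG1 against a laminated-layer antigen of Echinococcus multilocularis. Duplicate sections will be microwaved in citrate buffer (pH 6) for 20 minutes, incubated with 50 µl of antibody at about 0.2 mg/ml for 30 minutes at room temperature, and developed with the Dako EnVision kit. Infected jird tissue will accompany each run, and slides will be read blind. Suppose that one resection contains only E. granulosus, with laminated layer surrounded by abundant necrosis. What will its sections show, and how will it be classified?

Start with what the antibody could find. Em2G11 recognises a carbohydrate epitope of the E. multilocularis laminated layer, which survives paraffin processing and is shed as small particles into surrounding necrosis. E. granulosus also has a laminated layer and sheds fragments, but these lack the epitope. Fixation, necrosis and citrate heating should not create it, so there is no specific target in either the wall or the debris.

The remaining question is whether brown product could appear without a target. Necrotic material can hold antibody nonspecifically, and your concentration is fairly high. To change the diagnosis, though, this would have to mimic shed particles convincingly enough to outweigh an unstained laminated layer in the same section. Nonspecific binding usually gives a weak, uneven haze, whereas alveolar disease gives intense staining of the layer itself. With that layer present to inspect, a false call is unlikely.

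At the detection step, liver biotin exposed by heating could retain streptavidin reagents, but EnVision uses a biotin-free polymer. Peroxidase from blood and inflammatory cells is largely dealt with by heating and the kit's usual peroxide block. Unbound antibody and polymer should therefore leave in the washes, with little enzyme remaining to deposit chromogen.

You should see an unstained laminated layer and no convincing particulate staining in the necrosis on both sections, at most faint background, while the jird tissue stains strongly. The resection will be Em2G11-negative and, given its laminated layer and compatible morphology, correctly classified as cystic echinococcosis.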